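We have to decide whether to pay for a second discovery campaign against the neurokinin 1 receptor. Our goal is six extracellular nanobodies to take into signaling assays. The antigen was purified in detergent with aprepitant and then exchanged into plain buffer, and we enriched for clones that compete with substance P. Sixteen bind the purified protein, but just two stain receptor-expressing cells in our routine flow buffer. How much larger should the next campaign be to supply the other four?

Hold off on sizing it, because two may be an undercount. Clones selected this way can bind the outer face only when an antagonist is bound, often the purification drug despite its removal. Your competition step makes this especially worth checking.

1. Retest all sixteen with vehicle, aprepitant, substance P, and two structurally different antagonists. Give priority to vehicle and authentic aprepitant, since even a close analog may fail.
2. Load cells with 10 µM ligand at 4°C for 30 minutes. Mix with an equal volume of nanobody, giving 250 nM, for one hour.
3. Hold ligand at 5 µM or about 100 times its Kd, whichever is higher, until acquisition ends.
4. Gate on a separate surface tag and look for fivefold staining over ligand-matched, receptor-negative cells.

Titrate new hits with and without drug, then advance them as candidate allosteric modulators. Test signaling with their partner present, and measure radioligand dissociation, which can change without an obvious signaling effect. Budget for whatever shortfall remains. If you need nanobodies that act alone, exclude drug-dependent clones from your six.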